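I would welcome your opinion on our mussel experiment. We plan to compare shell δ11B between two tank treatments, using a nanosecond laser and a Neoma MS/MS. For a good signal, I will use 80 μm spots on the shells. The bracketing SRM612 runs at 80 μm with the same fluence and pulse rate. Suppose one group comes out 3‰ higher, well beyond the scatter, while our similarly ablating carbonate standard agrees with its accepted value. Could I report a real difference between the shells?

Yes, you could. This kind of set-up gives artificially high carbonate δ11B when the sample beam is wider than the beam on the glass. Yours are both 80 μm, with the same laser settings, so that problem does not arise, and the carbonate standard would confirm your accuracy. Reduce the data by ordinary bracketing, with no beam-size correction. Calculate the difference between treatments and its uncertainty, give the standard's result alongside it, and report the higher δ11B as a property of those shells.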